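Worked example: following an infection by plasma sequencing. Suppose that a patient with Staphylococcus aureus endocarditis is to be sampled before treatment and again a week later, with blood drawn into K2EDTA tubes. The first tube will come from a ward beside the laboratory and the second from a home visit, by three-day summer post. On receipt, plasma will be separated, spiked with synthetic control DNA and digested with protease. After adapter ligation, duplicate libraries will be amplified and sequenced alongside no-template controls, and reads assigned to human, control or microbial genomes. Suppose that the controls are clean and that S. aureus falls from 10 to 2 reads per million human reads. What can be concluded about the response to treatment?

Reads per million human reads is a ratio, so it falls when microbial DNA decreases or when human DNA increases. Plasma normally holds only a few to a few tens of nanograms of human cell-free DNA per millilitre, while the white cells in a millilitre of blood hold roughly 30 to 60 micrograms. EDTA prevents clotting but does not stabilise those cells. Until the plasma is separated, any that break down add their DNA to it.

Could that account for a fivefold fall? If the plasma starts with roughly 20 ng/mL, another 80 ng/mL would be enough, which is well under 1% of the white cell DNA. The first tube is separated promptly, but the second spends three days in summer heat, when a severalfold or greater rise in human DNA is quite likely. Only the follow-up sample is affected, and the error points towards apparent improvement. An unchanged S. aureus concentration with five times as much human DNA would give exactly the observed drop from 10 to 2. Clean no-template controls and agreeing duplicates cannot reveal this, because it happens in the blood tube.

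These figures therefore do not establish a response to treatment. The true level could have fallen, stayed the same or even risen.

The synthetic spike-in offers a better denominator. Provided that a known amount was added per volume of plasma, recalculate both S. aureus and human reads relative to it. A jump in human DNA with steady S. aureus DNA would indicate dilution, whereas a fall in S. aureus relative to the spike would support a real decline. The spike was added on receipt, so it cannot correct for microbial DNA lost in transit. For a dependable comparison, redraw and separate the plasma within a few hours, and meanwhile judge treatment by repeat blood cultures and the clinical course.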